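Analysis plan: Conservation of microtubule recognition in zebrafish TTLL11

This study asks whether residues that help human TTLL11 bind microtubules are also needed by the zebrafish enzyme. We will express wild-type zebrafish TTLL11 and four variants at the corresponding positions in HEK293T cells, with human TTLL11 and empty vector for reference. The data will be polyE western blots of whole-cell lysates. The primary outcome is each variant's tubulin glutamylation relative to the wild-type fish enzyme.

The usual approach is to integrate all polyE signal near tubulin, but this can make an essential binding residue seem dispensable. In HEK293T cells, TTLL11 also glutamylates an unknown protein migrating between the α and β subunits, and binding mutants continue to modify it. Because that signal depends on the enzyme, it survives empty-vector subtraction.

This pattern rests on qualitative overexpression blots and may differ for the fish enzyme, so we will establish it first. Human I594W, which binds microtubules poorly, will help reveal the intervening band, and E441G will serve as the inactive control.

We will resolve the subunits on a tubulin-separating gel and locate each with its own antibody on the polyE membrane. A band will count as β only if it coincides with anti-β staining. Lying directly beneath α will not qualify it. Lanes with overlapping bands will be rerun.

With R defined as β polyE over total tubulin, the outcome will be (R_variant − R_empty)/(R_wild-type − R_empty), measured at linear loads and comparable expression. Any intervening band will be reported separately.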